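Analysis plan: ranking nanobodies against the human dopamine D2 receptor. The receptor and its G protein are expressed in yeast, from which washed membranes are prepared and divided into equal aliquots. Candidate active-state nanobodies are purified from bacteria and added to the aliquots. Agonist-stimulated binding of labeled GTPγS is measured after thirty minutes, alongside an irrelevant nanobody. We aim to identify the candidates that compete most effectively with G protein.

Candidates will be ranked by inhibition, as usual. Pocket binders can instead raise output when coexpressed with a poorly trafficked receptor in living cells for hours, apparently by chaperoning more receptor to the surface. Here, purified nanobodies are added to isolated membranes, so receptor supply is fixed and chaperoning cannot occur. We will subtract each no-agonist value, divide the stimulated signal by that of the irrelevant control, and fit inhibition against nanobody concentration. The most potent reproducible inhibitors will advance, with no enhancer category or trafficking assay required.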